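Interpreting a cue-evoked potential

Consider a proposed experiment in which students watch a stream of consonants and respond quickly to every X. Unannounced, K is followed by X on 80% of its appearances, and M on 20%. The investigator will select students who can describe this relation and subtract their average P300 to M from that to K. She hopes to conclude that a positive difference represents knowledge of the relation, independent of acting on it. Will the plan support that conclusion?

The subtraction alone cannot establish that independence. The enhancement can become undetectable when response times are equated, yet appear between fast and slow trials sharing one predictive cue. Laboratories obtain differing results, so she must make both comparisons within her own participants. A disappearance counts only if equally small unmatched subsets, from the same students and identically tested, preserve the effect. Given that control, clear shrinkage after matching and a larger P300 on fast K trials, she should report a performance-related signal. If the difference withstands matching, she should report cue information beyond response speed.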